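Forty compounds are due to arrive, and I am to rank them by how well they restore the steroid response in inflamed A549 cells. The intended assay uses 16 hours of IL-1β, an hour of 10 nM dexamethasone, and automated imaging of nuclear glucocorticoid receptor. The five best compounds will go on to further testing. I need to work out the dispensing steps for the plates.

Most people would aspirate the cytokine and dispense one steroid mix across the plate. That would leave me no clear deficit to rescue, and the ranking could be mostly noise. Overnight IL-1β cuts nuclear receptor by about 30% only if it stays through the challenge.

With steroid-only wells set to 100, I need the inflamed wells without compound to sit near 70, so that recovery is measurable.

I will pretreat with 5 ng/mL IL-1β, dispense a separate dexamethasone mix containing 5 ng/mL IL-1β into every inflamed well, and rank compounds by how much of that gap they close.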